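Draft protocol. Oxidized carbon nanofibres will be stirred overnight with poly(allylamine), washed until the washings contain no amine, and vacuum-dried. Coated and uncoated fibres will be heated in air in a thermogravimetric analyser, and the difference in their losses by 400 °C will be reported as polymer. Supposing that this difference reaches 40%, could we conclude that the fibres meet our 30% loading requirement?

Comments. Leftover free polymer is the usual objection, but your washing endpoint covers that.

My concern is that the signal has no chemical identity. Whenever several processes can add to one reading, attributing it to just one makes that one look too large. In maize leaves, for example, the share of malate that eventually takes up labelled carbon exceeds the share working in photosynthesis, probably because other pools slowly join in.

Here the fibres could join in the polymer's combustion. Uncoated fibres cannot show how coated ones behave, so you might pass a batch that falls short.

Polyamine-coated oxidized nanotubes appear to burn prematurely under oxygen, making blank-corrected loadings as much as two to three times too high. For your fibres, in air, this is only a suspicion, but 40% cannot establish compliance until it is checked. Please add these steps.

1. Obtain replicate CHN analyses of the dry coated fibres, starting fibres and poly(allylamine) in the form applied.
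2. Confirm that coating raises nitrogen well beyond the scatter.
3. Calculate polymer wt% = 100 × (N_coated − N_fibres)/(N_polymer − N_fibres).
4. Compare this with the thermal figure, which should be distinctly higher if the fibres burn early.
5. Judge the 30% requirement by the nitrogen result.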